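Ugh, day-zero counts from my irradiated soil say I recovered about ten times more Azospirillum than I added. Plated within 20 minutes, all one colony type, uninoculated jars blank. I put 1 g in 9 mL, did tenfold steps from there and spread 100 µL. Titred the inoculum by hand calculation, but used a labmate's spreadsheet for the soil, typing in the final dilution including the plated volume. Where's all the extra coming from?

The spreadsheet is probably correcting for the plated volume a second time. You included the 100 µL in the dilution you typed, and if the formula also divides by 0.1 mL, every result comes out exactly ten times too high. Twenty minutes is too short for that much growth, and the blank jars and uniform colonies argue against contamination.

Work one soil plate by hand, counting the 1 g in 9 mL as the 10^-1 dilution. For example, 50 colonies from 100 µL of the 10^-4 tube is 50 divided by (0.1 × 10^-4), or 5 × 10^6 CFU/g. If entering 50 colonies and 10^-5 returns 5 × 10^7, the extra factor is in the sheet. Click the result cell and look for a division by 0.1, a multiplication by 10 or a reference to a volume cell. If that is the plating correction, enter only the tube dilution from now on. The sheet could instead be adding the initial soil suspension as a separate tenfold factor, in which case it wants dilutions counted from that suspension, so ask your labmate which was intended.

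If the sheet agrees with your hand calculation, turn to the inoculum. Leaving out the 0.1 mL correction there would make the titre ten times too low and give the same apparent excess. Check also that your expected count is titre times volume added, divided by the grams of soil in the jar. Should all that hold up, you may have sampled a pocket where the inoculum landed, so mix a freshly inoculated jar thoroughly and plate three separate subsamples.

Assuming it is the arithmetic, you needn't repeat anything. Recalculate from the raw colony counts, along with anything else you put through that sheet, and recovery should land near 100%. In your own copy, give tube dilution and plated volume separate labelled columns, and keep the worked example in the top row as a check for later time points.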